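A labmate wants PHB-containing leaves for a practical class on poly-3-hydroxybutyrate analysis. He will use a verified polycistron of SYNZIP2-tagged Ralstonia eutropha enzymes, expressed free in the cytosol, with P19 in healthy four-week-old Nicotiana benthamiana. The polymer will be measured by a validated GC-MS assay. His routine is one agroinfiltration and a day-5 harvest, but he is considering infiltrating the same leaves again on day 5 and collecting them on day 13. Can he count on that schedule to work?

The routine single infiltration and day-5 harvest catches peak reporter expression, but it can give leaves with no detectable PHB. The evidence for that early blank is thin, yet he would risk handing the class empty samples from a sound construct.

Yes, the longer schedule works for this polycistron in this host and gives quantifiable PHB. What remains unsettled is why. Slow accumulation could explain it, as could more transformed cells or a renewed supply of enzyme, so he should omit neither the repeat nor the wait.

He should combine equal amounts of the pathway and P19 strains, both at OD600 0.5 or both at 1.0, and prepare exactly that mixture again for day 5. His pathway-free leaves should also be infiltrated twice. Because the effect on leaf health is not established, he should look over the plants regularly and collect early if leaves are dying. An immunoblot is a poor final check, since it can be blank on day 13 despite polymer being present.

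He should adopt the two infiltrations, harvest on day 13 and check a portion by GC-MS before the class.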